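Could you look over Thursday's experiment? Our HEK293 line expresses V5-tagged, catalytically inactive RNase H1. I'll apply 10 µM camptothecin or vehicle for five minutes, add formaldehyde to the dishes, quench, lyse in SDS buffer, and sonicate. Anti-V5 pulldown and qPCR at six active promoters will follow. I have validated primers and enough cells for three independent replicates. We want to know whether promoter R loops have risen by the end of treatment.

Your harvest suits the question, so go ahead as planned.

Lysis after camptothecin is a concern when unfixed cells go directly into SDS for DNA-RNA immunoprecipitation. Trapped topoisomerase I then leaves permanent nicks, which appear to let nearby hybrids unwind during extraction. Those experiments need a drug-free interval for resealing. Your cells meet formaldehyde first, so the tagged RNase H1 is crosslinked at its binding sites before any detergent arrives. A recovery period would only move the measurement away from the moment you care about.

1. Stagger dosing so that every dish is fixed at exactly five minutes.
2. Keep fixation, quenching and sonication uniform, and check that fragment sizes match.
3. Reserve input from each sample, and include an IgG pulldown and an untranscribed locus to assess background.
4. Calculate percent input for each promoter and divide treated by vehicle within each replicate.
5. Summarize the three log ratios with their uncertainty.

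Read a reproducible rise above background as evidence of more promoter R loops at the end of treatment.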